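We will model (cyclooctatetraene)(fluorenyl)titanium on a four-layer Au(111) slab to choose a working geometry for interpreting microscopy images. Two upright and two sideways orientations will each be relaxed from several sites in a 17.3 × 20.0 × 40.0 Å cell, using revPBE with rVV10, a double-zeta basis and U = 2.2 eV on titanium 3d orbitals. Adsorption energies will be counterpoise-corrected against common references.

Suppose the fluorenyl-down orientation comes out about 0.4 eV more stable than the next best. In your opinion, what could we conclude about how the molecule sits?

The calculation is well matched to the question. Relaxing four orientations from several sites reduces the chance of missing the best minimum, and the cell keeps neighbouring molecules reasonably well separated. Including rVV10 supplies the dispersion attraction that dominates the binding of aromatic ligands to gold, while the counterpoise correction addresses the artificial binding that a double-zeta basis introduces.

The natural question is whether another functional would reverse the order. Absolute adsorption energies for a molecule of this size can move by several tenths of an electronvolt between functionals. The ranking, however, depends on differences between poses of the same molecule on the same surface, so much of that error cancels. What remains comes mainly from their different contact areas and might be roughly 0.1–0.2 eV. To overturn a 0.4 eV lead, the functional would have to misjudge one pose selectively, as might happen if it involved a distinct titanium–gold bond or a different charge state. Nothing described points to that.

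The ordering also makes physical sense. Fluorenyl presents a broad, nearly flat surface of thirteen carbons to the gold, whereas cyclooctatetraene presents eight and the sideways poses mostly offer ligand edges. Stronger or weaker dispersion would change the size of that advantage much more readily than its sign.

The gap is also large thermally. At room temperature, 0.4 eV is about 15 times kT, and even half that gap would favour the leading orientation by roughly two thousand to one at equilibrium, assuming similar entropies. Cooling strengthens the preference.

We can reasonably conclude that an isolated molecule on a flat Au(111) terrace prefers to sit with its fluorenyl ligand against the gold and its cyclooctatetraene ring facing outward. That is the working geometry to use for interpreting the images.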